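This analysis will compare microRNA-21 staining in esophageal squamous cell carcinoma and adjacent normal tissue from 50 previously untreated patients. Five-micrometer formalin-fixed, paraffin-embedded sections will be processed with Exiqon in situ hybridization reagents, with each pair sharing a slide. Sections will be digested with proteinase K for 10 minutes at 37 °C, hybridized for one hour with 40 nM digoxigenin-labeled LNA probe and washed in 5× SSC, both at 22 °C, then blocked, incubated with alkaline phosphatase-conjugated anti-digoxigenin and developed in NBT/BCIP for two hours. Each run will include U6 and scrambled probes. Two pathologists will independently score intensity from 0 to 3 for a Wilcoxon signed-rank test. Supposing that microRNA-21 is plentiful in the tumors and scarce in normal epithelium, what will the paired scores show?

LNA probes bind so tightly that their specificity depends on hybridizing and washing hot, usually at about 50 to 60 °C, with washes stepping down to low salt. At 22 °C in 5× SSC, partly matched duplexes also survive, so the probe will remain on abundant unrelated RNA in both tissues. Two hours of development will probably turn tumor and normal epithelium broadly blue, obscuring the real difference.

The paired scores are therefore likely to be similar and high, with many ties. Any tumor excess could reflect denser cells and more total RNA, so even a significant Wilcoxon result could not be assigned to microRNA-21. Sharing a slide equalizes handling but cannot restore lost contrast. The scrambled probe will probably stain too, revealing the problem, whereas positive U6 staining will say little about specificity.

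Before using the 50 pairs, we will hybridize spare sections at about 55 °C and wash down to 0.2× SSC at that temperature. Once the scrambled control is clean, tumors should score clearly higher.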